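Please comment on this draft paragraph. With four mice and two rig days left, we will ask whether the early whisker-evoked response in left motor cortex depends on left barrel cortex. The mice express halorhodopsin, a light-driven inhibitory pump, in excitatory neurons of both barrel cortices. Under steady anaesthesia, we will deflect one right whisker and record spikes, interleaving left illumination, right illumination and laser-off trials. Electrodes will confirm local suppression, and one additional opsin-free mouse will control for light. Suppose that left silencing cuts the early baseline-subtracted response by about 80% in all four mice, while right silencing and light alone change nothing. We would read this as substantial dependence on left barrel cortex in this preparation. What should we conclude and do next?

Let's see whether anything besides silencing left barrel cortex could produce that drop. The laser heats tissue and can reach the eyes or cause electrical artefacts. However, light does nothing in the opsin-free mouse, and illuminating the right side does nothing in the experimental animals. One control mouse is thin on its own, but together these make light a poor explanation for an 80% loss. Drifting anaesthesia fares no better, since the trials are interleaved.

Halorhodopsin pumps chloride into cells, so it can alter later inhibition and cause rebound firing when the light goes off. Carryover, though, would fall on all the interleaved trial types, and the electrodes confirm suppression when it matters. The pump also travels into axons, so scattered light might inhibit terminals in motor cortex. Those would still be mainly terminals of left barrel cortex neurons, which leaves the claim intact.

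What about the right-side control? It is an active manipulation, because the two barrel cortices communicate through the corpus callosum. Had it changed the response, we would have something to untangle. It changed nothing, so it argues against a general effect of suppressing any comparable patch of cortex.

The most serious alternative is that silencing removes steady excitation from motor cortex or thalamus. A whisker signal arriving by another route might then fail to reach spike threshold, and subtracting the baseline would not correct for that. This would matter if you claimed that the signal travels through barrel cortex, or along a direct projection. But your paragraph claims dependence, and a response that needs background support from barrel cortex does depend on it.

Four mice give only a rough estimate of the size, yet a large effect within every animal is persuasive. The remaining 20% could reflect incomplete silencing or another input, and you need not choose between them.

I would conclude, with good confidence, that the early response depends substantially on left barrel cortex in this anaesthetised preparation. Keep the wording and use the two rig days as planned.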